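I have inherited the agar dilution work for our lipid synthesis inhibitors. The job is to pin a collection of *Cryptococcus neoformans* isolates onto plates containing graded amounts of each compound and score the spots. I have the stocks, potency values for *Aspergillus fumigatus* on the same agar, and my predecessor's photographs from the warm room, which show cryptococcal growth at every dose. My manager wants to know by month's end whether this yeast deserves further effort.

The routine move would be to repeat the warm room run and call the species insensitive, but that would only tell me again how it behaves in air. In a patient it meets about 5% CO2, which changes its membranes and can make it more vulnerable to compounds like ours. I need both atmospheres side by side.

First, I will pour duplicate twofold series, covering 0.125–64 µg/mL where solubility allows, in RPMI agar buffered to pH 7 with 165 mM MOPS. Serum and Tween 80 stay out because they supply fatty acids. Each set gets drug-free plates and a fluconazole series as a comparator for the CO2 response.

Second, I will pin both sets from the same suspensions and leave the vented lids untaped.

Third, and most importantly, one set goes into air and its twin into 5% CO2 for 72 hours. Both must be at 35°C. CO2 incubators tend to be left at 37°C, so I will book one I can adjust.

Fourth, I will check that the pH held and that each isolate grew properly without drug in each atmosphere. Otherwise I could mistake slow growth for inhibition. The lowest concentration with no visible spot is my minimum inhibitory concentration (MIC).

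Fifth, I will divide each air MIC by its CO2 partner and believe ratios of at least four that recur on another day. Growth on the top air plate makes the ratio a lower bound.

For suspected desaturation inhibitors, I will add an oleic acid checkerboard in CO2. Rescue would support the pathway without naming the target or disqualifying the compound.

My manager will get both MICs, labeled by condition. I will recommend continuing if CO2 potency is near that against *Aspergillus*, and shelving the species if both sets are negative. The precedent is only triazoles and one fatty acid inhibitor, so I will confirm my agar calls in paired broth plates.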